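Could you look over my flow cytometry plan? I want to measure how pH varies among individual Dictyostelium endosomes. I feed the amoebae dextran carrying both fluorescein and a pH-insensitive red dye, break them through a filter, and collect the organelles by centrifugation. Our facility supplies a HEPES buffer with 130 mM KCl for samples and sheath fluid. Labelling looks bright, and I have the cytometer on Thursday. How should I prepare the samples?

Change the buffer before breaking any cells. Above roughly 25 mM monovalent ions, these endosomes can clump and lose acidity, probably by trading protons for cations. Your cytometer could then record clusters of alkalinized vesicles as single endosomes.

Make 210 mM sucrose, 20 mM HEPES free acid, 6 mM potassium sulfate, 6 mM NaCl, 1 mM magnesium chloride and 1 mM fresh dithiothreitol. Bring it to pH 7.3 with Tris, since KOH adds potassium. Use this from lysis onward, because ATP may not recover a lost gradient.

Filter-lyse on ice. At 4 °C, clear at 1,000×g for five minutes, then at 2,000×g and 4,000×g for ten minutes each. Collect the vesicles at 20,000×g for ten minutes. Resuspend in the same buffer plus 1 mM ATP and 10 mg/ml bovine serum albumin, and run promptly. Ask whether the facility can accommodate matching sheath fluid.

Laboratories disagree about this salt sensitivity, so run a portion prepared in facility buffer too, comparing calibrated dye ratios and clumping under a microscope. Confirm that 2 µM nigericin raises the reported pH.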